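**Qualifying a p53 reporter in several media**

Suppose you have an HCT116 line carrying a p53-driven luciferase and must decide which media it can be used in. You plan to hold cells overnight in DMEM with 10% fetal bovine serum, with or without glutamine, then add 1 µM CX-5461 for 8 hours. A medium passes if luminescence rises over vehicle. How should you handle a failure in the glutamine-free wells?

A quick verdict of "fail" could reject a sound reporter that was never given a signal. In HCT116 cells without glutamine, 1 µM CX-5461 does not even lower pre-rRNA, and p53 stays flat although uL5 and uL18, the proteins that relay the signal, are still made. Both responses return at 10 µM.

Measure pre-rRNA by RT-qPCR and p53 by immunoblot in parallel glutamine-free wells, against glutamine-free vehicle. If neither changes, raise CX-5461 to 10 µM. Pass or fail the reporter at a dose where the blot shows that p53 has risen.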